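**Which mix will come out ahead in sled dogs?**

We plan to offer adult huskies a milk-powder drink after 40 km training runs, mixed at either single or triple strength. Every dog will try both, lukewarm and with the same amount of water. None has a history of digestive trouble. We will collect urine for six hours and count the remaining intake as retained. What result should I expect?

**Best answer**

You are inferring where something went from its failure to turn up. That overcounts whenever it has other ways to disappear. Sludge tests have this weakness: carbon leaving solution is scored as eaten by microbes, although some leaves unconsumed, probably stuck to solids or glass.

Your equivalent is faecal water, on top of panting. Both scores will be too high, and I suspect the triple mix will gain more, so you might choose the one that actually hydrates less.

In people, concentrated milk after hard exercise can be malabsorbed without any known lactose intolerance, increasing stool enough to cancel or reverse a urine advantage. Whether your dogs do this needs checking. Collect all faeces separately from urine after each mix, weigh them promptly, and dry samples to get the water fraction. Deduct that water and estimated respiratory losses, then compare each dog with itself. A real advantage should survive the deduction.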